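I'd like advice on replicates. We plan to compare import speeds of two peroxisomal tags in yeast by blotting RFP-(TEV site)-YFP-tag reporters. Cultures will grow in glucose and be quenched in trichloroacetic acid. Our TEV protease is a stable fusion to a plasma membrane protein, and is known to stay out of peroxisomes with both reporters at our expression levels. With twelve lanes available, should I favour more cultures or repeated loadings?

Cutting during extraction is the usual concern, but your acid quench stops that. A more basic question for any protection assay is whether reaching the compartment really separates substrate from enzyme, because replication can't remove the bias if both get in. Free TEV protease probably enters peroxisomes bound to its folded substrate and cuts there. Tags that differ about tenfold in import before cleavage can then give matching bands, and only the location of the released RFP tells them apart in that assay.

Your protease is anchored elsewhere, though, and its exclusion is established under the conditions you'll use. An imported reporter is safe, so the cleaved fraction does reflect the race.

Spend the lanes on independent cultures, since repeated loadings capture only gel variation. Run five cultures per tag and one protease-free control for each, harvest the tags side by side, and compare cleaved fractions with the culture as your unit.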